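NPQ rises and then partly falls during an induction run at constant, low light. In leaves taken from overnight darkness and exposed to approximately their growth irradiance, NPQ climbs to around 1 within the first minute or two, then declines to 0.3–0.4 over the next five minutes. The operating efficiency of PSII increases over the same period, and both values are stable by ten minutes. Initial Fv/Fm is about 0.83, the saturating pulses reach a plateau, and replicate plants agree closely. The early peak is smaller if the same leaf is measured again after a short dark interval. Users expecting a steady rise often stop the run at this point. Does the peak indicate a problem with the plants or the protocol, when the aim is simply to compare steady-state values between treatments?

No, this transient peak is normal in healthy leaves at low light. After overnight darkness, electron transport acidifies the thylakoid lumen before the Calvin cycle is fully active, switching on NPQ. As carbon fixation speeds up and consumes ATP, the proton gradient eases, so NPQ falls and PSII efficiency rises. The peak is smaller after a short dark interval because the enzymes remain partly active.

Let the run continue and compare values at ten minutes or later, confirming in each treatment that the last two or three readings agree. Keep dark adaptation, irradiance and time of day consistent.

Add an example trace to the protocol so that users expect the peak. If a run has been stopped early, restart with a fresh dark-adapted leaf.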